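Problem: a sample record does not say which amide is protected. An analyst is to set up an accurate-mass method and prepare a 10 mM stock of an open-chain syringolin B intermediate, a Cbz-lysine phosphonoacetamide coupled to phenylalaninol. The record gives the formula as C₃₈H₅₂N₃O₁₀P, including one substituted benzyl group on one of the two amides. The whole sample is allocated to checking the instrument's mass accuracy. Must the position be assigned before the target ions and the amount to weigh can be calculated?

No. The position of this group, 2,4-dimethoxybenzyl (Dmb) in the usual route, becomes important when the alcohol is oxidized and closed to the 12-membered lactam by phosphonate olefination. In solution, this phenylalaninol-derived chain cyclizes in about 80% yield with Dmb on the lysine ε-nitrogen. With Dmb on the amide adjoining the aldehyde, it stays open. Anyone making the ring should therefore introduce Dmb at the ε-amine by reductive amination before phosphonoacetylation.

This sample is only being weighed and measured by mass. Both isomers contain the same atoms, so one calculation serves for either.

1. Check that the formula includes exactly one protecting group on the amides. The parent alcohol is C₂₉H₄₂N₃O₈P, and replacing either amide hydrogen with Dmb adds C₉H₁₀O₂. The sum matches the record.
2. Calculate the monoisotopic mass. Adding 150.068 Da for the group to 591.271 Da for the parent gives 741.339 Da.
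3. Calculate the target ions. Add 1.007 for the protonated molecule, giving m/z 742.346, and 22.989 for the sodium adduct, giving m/z 764.328.
4. Use the average molar mass, 741.8 g/mol, for weighing. The mass required is concentration × volume × molar mass, so 1.00 mL of a 10 mM stock takes 7.42 mg. Divide by the stated purity fraction if a correction is needed.
5. Dissolve the sample, dilute a portion into the instrument's working range and acquire a full-scan spectrum. Use the intact ions for the check, since isomers can fragment differently.
6. Calculate the error in parts per million as (observed − calculated) ÷ calculated × 10⁶, and compare it with the instrument's usual tolerance.

Assigning the position by NMR would change none of these numbers. Enter m/z 742.346 and 764.328 in the method, weigh out 7.42 mg and run the check.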